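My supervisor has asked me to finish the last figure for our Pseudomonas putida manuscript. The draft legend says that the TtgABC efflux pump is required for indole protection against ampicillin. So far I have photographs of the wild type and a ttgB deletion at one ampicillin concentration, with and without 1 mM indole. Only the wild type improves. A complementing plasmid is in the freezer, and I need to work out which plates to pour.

All I can currently say is that protection wasn't detected at 1 mM. The mutant might be protected at another concentration, and changing ampicillin alone would never tell me. Efflux mutants can need less indole, although that evidence is qualitative and mainly from P. aeruginosa. I'll have to locate any shift myself.

First I'll find ampicillin doses that knock both strains back sharply and about equally without indole.

Then comes the part the claim depends on. Each strain gets 0, 0.1, 0.25, 0.5 and 1 mM indole, with its ampicillin dose and with none, so I need ten plates apiece. Should the mutant still show nothing, I'll go down to 0.05 mM, up to 2 mM if it copes, and try ampicillin doses on either side.

Indole vapour protects too, so every concentration needs its own container. I'll read everything at 24 hours, since small amounts can be consumed within hours and timing must be comparable. I'm staying with dilution spots because a broth MIC might not move.

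From viable counts N at ampicillin dose a and indole dose i, I'll plot P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)]. Empty spots go in as detection limits, and I'll mark doses where indole alone reduces growth. Any lone or patchy colonies get regrown free of both compounds and retested, in case they are stably resistant.

The figure should show the full curves. If the mutant is reproducibly protected anywhere, "required" comes out of the legend. A peak that moves would suggest the pump affects the effective dose, while a shorter peak would suggest it contributes. I'll keep the word only if the curve is flat across tolerated doses and the plasmid brings protection back, and even then I'll state the range.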